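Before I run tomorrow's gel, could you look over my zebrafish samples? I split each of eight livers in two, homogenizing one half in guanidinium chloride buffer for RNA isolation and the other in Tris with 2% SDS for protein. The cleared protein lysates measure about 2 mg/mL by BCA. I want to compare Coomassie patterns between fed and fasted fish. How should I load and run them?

Load equal protein, about 20 µg per lane, and run the gel as you normally would. For each lane, heat 10 µL of lysate with 2.5 µL of 5× Laemmli buffer, then run until the dye nears the bottom and stain. Salt matching, well flushing and a buffer change are useful when the loaded sample contains molar guanidinium, which precipitates SDS. Yours went only into the tissue halves used for RNA. The protein halves contain none, so there is no reason to interrupt the run.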